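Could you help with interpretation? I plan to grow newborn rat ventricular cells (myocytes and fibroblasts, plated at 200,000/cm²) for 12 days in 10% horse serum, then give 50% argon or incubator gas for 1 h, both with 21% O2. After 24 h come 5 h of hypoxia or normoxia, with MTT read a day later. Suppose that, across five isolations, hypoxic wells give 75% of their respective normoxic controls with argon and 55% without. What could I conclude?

Let's imagine that we report protection and turn out to be wrong, then work backwards. MTT measures the total reducing activity of a well, so argon might simply have produced more cells before hypoxia. But we divide each hypoxic value by its own normoxic control, and the argon control had the same exposure and time to grow. A general increase in cell number, or in activity per cell, cancels. To escape that correction, growth would have to change the culture's vulnerability, for example by adding hypoxia-tolerant fibroblasts. Even if the added cells were completely resistant, moving from 55% to 75% would require about 80% more total signal. That is implausible after a one-hour exposure in a dense, 12-day culture, and it would be obvious in the raw normoxic readings.

Could the denominator fool us the other way? If the hypoxic readings were identical, argon would have to lower the normoxic signal by about 27% to create this result. We would see that in the same readings, and nothing described makes it likely.

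What those controls cannot show us is which cells benefit. After 12 days in serum, fibroblasts may contribute substantially, and MTT cannot separate more surviving cells from better metabolic recovery among survivors. Reading a day later makes a brief metabolic dip less relevant, so this limits how specifically we describe the benefit without removing it.

We can therefore conclude, given a consistent effect across the five isolations, that argon pretreatment gives delayed protection against hypoxia and reoxygenation in these mixed ventricular cultures, measured as MTT viability. The loss falls from 45% to 25%, a gain of 20 percentage points, or about 44% of the loss prevented. Since argon was removed a day earlier, this fits preconditioning. To claim myocyte survival specifically, we would add live/dead counts with a myocyte marker.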